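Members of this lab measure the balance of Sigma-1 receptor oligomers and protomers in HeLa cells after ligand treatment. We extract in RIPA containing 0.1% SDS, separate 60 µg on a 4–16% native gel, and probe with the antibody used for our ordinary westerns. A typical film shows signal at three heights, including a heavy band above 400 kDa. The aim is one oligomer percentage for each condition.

1. Presume that the heavy top band is background until shown otherwise. It resembles a large complex, but counting it is the costliest mistake here. Background equal to all the specific signal would make a true 10% read as 55%.
2. Load wild-type and knockout extracts side by side, and accept only signal missing from the knockout. Ordinary westerns cannot substitute, because denaturation changes what the antibody sees.
3. Try both 25 and 60 µg. The smaller amount reduces top background, while the larger reveals faint oligomers. Real bands also fade, so rely on step 2 for identity.
4. Expose live cells to 2 µM BD-1047 for three hours. This antagonist should strengthen the middle region and deplete the bottom one severalfold.
5. When the controls agree, record the middle as oligomers (O) and the bottom as protomers (P), which may include dimers.
6. Report 100 × O/(O+P) within each lane. Do not normalise to a denaturing blot, where reactivity may differ.
7. Keep knockout lysate in stock for new antibodies and buffers, because support for these labels is narrow.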